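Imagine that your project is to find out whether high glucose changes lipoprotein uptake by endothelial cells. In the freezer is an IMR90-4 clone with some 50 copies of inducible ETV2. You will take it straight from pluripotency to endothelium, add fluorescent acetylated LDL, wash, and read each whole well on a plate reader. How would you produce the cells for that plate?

Induce in plain DMEM/F12, once a small trial has confirmed that it suits your cells. That choice matters because the plate reader pools everything in the well. If many cells aren't endothelial, a change in the mixture can look like a change in uptake.

Most of you would reach for something more nourishing. But with this kind of clone, expect about one cell in five to be non-endothelial in mTeSR, and well over half in LaSR. In plain medium, it is fewer than one in ten. And please don't slip in some insulin to help, because that alone lowers purity. Does the lean medium convert more cells, or just starve the others? We can't yet say, but the culture is cleaner either way.

So, here is what you do. Put 100,000 to 300,000 cells per square centimeter on Matrigel. The next day, when they are nearly confluent, give them DMEM/F12 with only one microgram per milliliter of doxycycline, and continue for three days. You'll see the numbers drop. Hold your nerve.

On day three, move them onto collagen IV in hECSR. That's human endothelial serum-free medium with two percent B-27 and twenty nanograms per milliliter of FGF2. You get about three doublings before they slow down, and you can split that one batch between your glucose conditions.

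Now, why the trial? Different labs get different answers on these media. So before the real experiment, induce three sets of equally dense wells, one in plain DMEM/F12, one with insulin added and one in whatever you normally use. On day three, ask what percentage carry both CD31 and CD144, and how many such cells you have per cell seeded. If insulin hurts, it stays out. If plain medium is purer and can fill your assay plate, use it. Otherwise, stick with your regular medium.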